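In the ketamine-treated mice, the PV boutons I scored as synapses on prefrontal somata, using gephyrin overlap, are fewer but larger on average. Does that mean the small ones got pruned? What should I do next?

Not necessarily. Neighbouring boutons merging in the segmentation would also give fewer, larger objects, as would small ones dimming below threshold. Ketamine can lower PV immunoreactivity, so I'd suspect dimming first. Small somatic synapses can also lack detectable gephyrin, so a further drop in it could mimic pruning. That may not hold in prefrontal cortex, so check with step 3.

1. Compare size histograms as counts per soma surface area, by mouse. Losing small boutons depletes only the low end, whereas merging or growth adds large ones.
2. Inspect the raw stacks blind, compare PV intensity and vary the threshold. Large objects with several PV peaks suggest merging, so try splitting them.
3. Recount all PV boutons touching the soma, then score gephyrin separately. Unchanged totals with fewer small gephyrin-positive boutons suggest a gephyrin change.
4. Restain spare sections for synaptotagmin-2 and GABA-A receptor alpha1, since touching alone doesn't prove a synapse. Normal paired counts would point to reduced PV or gephyrin labelling.

If the deficit persists, confirm synapse loss by EM. Showing pruning itself would take imaging over time.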